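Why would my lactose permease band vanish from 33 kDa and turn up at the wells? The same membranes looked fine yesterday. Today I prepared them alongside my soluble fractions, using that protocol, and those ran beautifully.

You most likely boiled it, assuming your soluble protein protocol includes the usual 95 °C step. Lactose permease is extremely hydrophobic and aggregates when heated in SDS, so it stays at the wells while soluble proteins given the same treatment run beautifully.

Take a fresh aliquot of membranes, add sample buffer to give 2% SDS and 50 to 100 mM DTT, and leave it for 15 to 30 minutes at room temperature, or 10 to 15 minutes at 37 °C. Spin for a few minutes at room temperature and load the supernatant. The band should return to about 33 kDa, its normal position despite a true mass near 47 kDa. I wouldn't spend time on today's tubes, because these aggregates rarely come apart, but your unheated stock should be fine.

To confirm it, split that fresh sample, boil half, and run the two side by side. Keep the stacking gel attached when you stain or transfer so you can see the trapped material.

If the protocol had no heating step, look for a TCA or acetone precipitation, which can also leave the permease insoluble. Skip that and concentrate the membranes by ultracentrifugation instead. The other possibility is too little SDS for the amount of membrane, in which case diluting the sample two- to fourfold in 1x sample buffer should help. Should even yesterday's method now give aggregates, thaw another aliquot of the stock, particularly if the working tube sat warm or was refrozen.

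When you want both fractions on one gel, you can generally prepare everything at 37 °C, since most soluble proteins run well without boiling.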